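A biochemist would take it for granted that proteins are safe in a cold extract with protease inhibitors. But over hours of incubation with beads, a truncated protein can vanish while the full-length one survives, possibly because the inhibitors barely restrain the proteasome, a protein-destroying machine. The truncation then seems unable to bind its partner.

What I take from this is that the one intended difference between two mixtures can breed a second while they sit, and the second may produce the result.

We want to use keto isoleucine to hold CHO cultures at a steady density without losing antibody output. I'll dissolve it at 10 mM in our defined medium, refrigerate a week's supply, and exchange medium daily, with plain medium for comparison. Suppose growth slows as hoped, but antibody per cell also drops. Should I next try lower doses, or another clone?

Both options presume that the cells receive the recipe plus one ingredient. My refrigerated bottle corresponds to the cold extract, and the keto acid to the deletion. The counterpart of the vanishing protein is riboflavin, which keto isoleucine can deplete before the medium ever meets cells. Whether that harms production is unknown, but if it does, I could abandon a useful additive over a vitamin shortage. Lowering the dose might ease both effects together and explain nothing.

Unlike the biochemist, I have no inhibitor to reach for, because the chemistry isn't established. My next experiment should be to quantify riboflavin itself in both finished media, using a labelled standard, when fresh, after the week's storage, and after a cell-free day at 37 °C. If it is low, I'll restore it, confirm the level, and repeat at the same keto acid dose. Output should recover if the shortage is responsible. Only if it stays low will I change dose or clone.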